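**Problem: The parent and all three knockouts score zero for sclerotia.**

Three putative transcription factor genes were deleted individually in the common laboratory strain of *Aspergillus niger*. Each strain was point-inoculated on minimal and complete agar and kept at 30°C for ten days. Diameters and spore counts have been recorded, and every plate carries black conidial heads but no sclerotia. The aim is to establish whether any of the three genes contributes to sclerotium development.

**Likely cause:** This parent makes essentially no sclerotia on ordinary media, so normal and defective strains both score zero. It can make them abundantly when induced.

**Remedy:** Set up dedicated plates of malt extract agar with Triton X-100. Supplementing your current media will not help, because induction fails on both.

1. Per litre, use 30 g malt extract, 5 g mycological peptone, 15 g agar and 10 mL Triton X-100 (1% v/v). Pour matching plates without detergent to detect spontaneous formation.
2. Spread about 25–100 conidia per 9 cm plate. The low end, such as 100 µL at 250 conidia/mL, makes counting easier.
3. Incubate at 30°C with consistent lighting. Darkness is reasonable, though not proven necessary.
4. Inspect colony margins under a stereomicroscope on day 6. Repeat on day 14 to separate delay from absence.
5. For each plate, divide the sclerotia on well-separated colonies by the number of those colonies. Note colony density and the fraction bearing sclerotia.
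6. Record colony size on Triton, since detergent sensitivity can mimic a developmental defect. Keep routine diameter and conidial yield measurements on separate detergent-free plates.
7. Perform about three independent runs, each including the parent on the same medium batch, and compare within runs. A knockout's zero counts only if it grew adequately and the parent responded.

**If the parent stays bare:** Try 0, 0.05, 0.1, 0.5 and 1% Triton, along with a second permissive base such as potato dextrose, oatmeal or Czapek yeast agar.

**Interpretation:** The evidence for this assay is qualitative, so estimate typical counts and variance from your own parent. The mechanism is unknown, and any defect should be reported as one in Triton-induced sclerotium formation. The presence of sclerotia does not demonstrate fertility.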